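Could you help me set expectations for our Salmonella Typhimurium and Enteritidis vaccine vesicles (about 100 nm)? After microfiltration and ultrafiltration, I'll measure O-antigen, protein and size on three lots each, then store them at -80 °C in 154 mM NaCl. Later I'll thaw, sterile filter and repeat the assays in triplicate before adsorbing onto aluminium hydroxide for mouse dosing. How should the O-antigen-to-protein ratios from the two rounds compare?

Let's imagine that the two ratios agree, yet the mice receive something different from what we characterised. Working backwards, what could we have missed? O-antigen is anchored in the membrane as part of LPS, and much of the protein sits in that same membrane. Losing whole vesicles removes both together, while breaking them leaves both in the tube. The ratio is therefore nearly blind to physical damage.

That points us to the freeze and thaw. Ice formation concentrates salt and vesicles, and we have no cryoprotectant, so aggregation or rupture is possible. However, outer membrane vesicles are sturdy, their O-antigen coat helps keep them apart, and they generally tolerate a single freeze at -80 °C well. Plain saline also avoids the large pH swing of freezing sodium phosphate. We are repeating the size measurement too, so substantial fusion or fragmentation should show, while large aggregates caught by the filter would appear as lower concentrations.

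Next we look at the filter itself. Vesicles of about 100 nm should mostly pass a 0.22 µm membrane, with some loss to adsorption and hold-up. To raise the ratio by 25%, we would have to lose a fifth of the protein while keeping all the O-antigen. That needs a large free protein pool or a chemically distinct subpopulation, and neither is likely after ultrafiltration, provided we use a low-binding filter and a reasonable volume.

So we should expect essentially the same O-antigen-to-protein ratio in both rounds for each lot, within assay variation of roughly 10 to 20%, with size still near 100 nm. Both concentrations may fall modestly together, and the serovars and lots may differ from one another, so we compare each lot with itself. We can go ahead as planned, using the post-filtration concentrations to set the dose for adsorption.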